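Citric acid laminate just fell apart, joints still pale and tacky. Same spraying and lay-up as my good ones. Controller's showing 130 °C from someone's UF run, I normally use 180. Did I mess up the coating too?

Probably not. Pressing at 130 °C explains this by itself. Citric acid bonds by forming esters with the wood, and that reaction is far too slow at 130 °C for a normal press cycle. Pale, tacky joints are just what unreacted acid and a little moisture look like, and the tackiness suggests there was coating where you needed it. Leave your spraying and lay-up as they are.

For the next panel, I would do the following:

- Reset to 180 °C and check the time, pressure and any stored ramps, since the UF run may have changed those too.
- Let both platens settle at temperature for 15 to 20 minutes, and confirm with a separate probe if you have one.
- Put a thin thermocouple in the middle joint and check that the core gets its usual time near 180 °C.
- Release the pressure gradually and let the panel cool before cutting. The joints should be dry and browner, and should tear fibres when pried.

The failed plies are worth another go if they are intact, because most of the acid should still be there. Dry them at about 60 to 80 °C if they feel damp, restack them in the same order without respraying, and run your full normal cycle. Any thickness stops may need reducing if the plies are already compressed. Use that panel as a trial and keep it out of your strength data, as it will have been pressed twice.

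If a fresh panel also fails at a confirmed 180 °C, look at the core trace first. A long stall near 100 °C means the sheets need more drying. If it heats normally, check the weighed pickup and make up fresh solution.

A tag on the controller with your settings will help stop this happening again on a shared press.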